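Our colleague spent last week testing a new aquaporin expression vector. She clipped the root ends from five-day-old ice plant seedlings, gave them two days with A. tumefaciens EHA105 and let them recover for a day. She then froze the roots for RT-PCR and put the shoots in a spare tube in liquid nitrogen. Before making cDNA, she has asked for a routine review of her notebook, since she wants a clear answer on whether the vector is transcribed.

Transient expression from EHA105 in young ice plants lies mostly in the cotyledons, with none visible in roots by GUS staining. Her clipping was useful because it increases the number of expressing seedlings, but the spare tube holds the tissue she needs. A blank root reaction would say little about her vector. She should separate the cotyledons while keeping them frozen, extract their RNA, and include reference, no-RT and plasmid controls. Support for this pattern is still thin, so her next infection should include intron-GUS seedlings, stained whole.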